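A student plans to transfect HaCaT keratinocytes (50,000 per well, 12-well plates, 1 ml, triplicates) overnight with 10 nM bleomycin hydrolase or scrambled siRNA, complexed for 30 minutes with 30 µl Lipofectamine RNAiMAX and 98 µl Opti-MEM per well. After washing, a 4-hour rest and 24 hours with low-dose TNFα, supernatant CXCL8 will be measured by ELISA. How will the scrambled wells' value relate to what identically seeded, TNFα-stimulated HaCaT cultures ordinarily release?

RNAiMAX is a cationic lipid reagent that packages siRNA and delivers it by interacting with cell and endosomal membranes. The same activity damages cells when there is too much lipid, whatever the siRNA sequence. A 12-well culture in 1 ml normally receives roughly 2 to 3 µl, so 30 µl is at least ten times the usual amount, left overnight on a fairly sparse culture.

At that dose, substantial toxicity is likely, with cells rounding up, dying and being lost in the wash. Low-dose TNFα alone is generally well tolerated by HaCaT cells, but here it will reach a depleted, injured population, and a 4-hour rest cannot restore the missing cells.

Supernatant CXCL8 depends on both the number of cells and how much each secretes. Cell loss will lower it, while membrane stress and IL-1α released from damaged keratinocytes can raise secretion by the survivors. If killing is extensive, the value per well will probably be below normal. With more survivors, it could equal or exceed the normal value, but a match would be coincidental.

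The scrambled wells therefore cannot be taken to represent ordinary TNFα-stimulated HaCaT release. Giving both siRNA groups the same lipid dose does not help with this question, because ordinary cultures receive none. Even the knockdown comparison would only describe the enzyme's role in injured cells, and could reflect differences in survival.

The student should check whether 30 µl was meant to be 3 µl or a master mix volume, then titrate roughly 1 to 3 µl per well and choose the lowest dose giving good knockdown. Untransfected and lipid-only wells, with and without TNFα, plus a viable cell count at harvest, will show whether the scrambled control then behaves normally.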